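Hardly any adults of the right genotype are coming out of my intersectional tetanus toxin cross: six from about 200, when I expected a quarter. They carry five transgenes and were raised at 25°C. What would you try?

My best bet is that tetanus toxin is being expressed during development in neurons the animal needs, either within your intersection or through leak. Six out of an expected 50 is a real loss, and I wouldn't trust the survivors for behaviour, since they may be the weakest expressers. The next candidates are the burden of five insertions, especially if two share a landing site on homologous chromosomes, and a mistake in the expected ratio or marker scoring.

Recheck the scheme on paper, then set up three crosses alongside the original: one with inactive TNT, one with a GFP reporter replacing the toxin, and one retaining TNT but missing a component of the intersection. If inactive TNT restores the numbers, the toxin is responsible. If flies still die with the incomplete intersection, suspect leak, and if they also die with inactive TNT, suspect the chromosomes. Check the GFP pattern in larvae and adults, including the nerve cord. Meanwhile, look through your old vials, because fully formed adults stuck in their cases suggest silenced motor or eclosion circuits.

For developmental toxicity, restrict expression to adults with tub-GAL80ts. Raise at 18°C, then shift young adults to 29 to 30°C for two to three days, treating controls identically. This costs a sixth transgene and requires the GAL4 activation domain, so it won't work with p65 or VP16 split drivers. In that case, replace TNT with shibire-ts, tested at 31 to 32°C, or GtACR1, using green light after two to three days on retinal food. Kir2.1 would probably kill them too.

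For leak, try another toxin insertion or a tighter FLP source. For unhealthy chromosomes, outcross the stocks and avoid making any insertion site homozygous. Flip parents every two days and keep the vials uncrowded, since weak larvae lose out to their siblings. Laying vials on their sides around eclosion also keeps uncoordinated adults out of the food.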